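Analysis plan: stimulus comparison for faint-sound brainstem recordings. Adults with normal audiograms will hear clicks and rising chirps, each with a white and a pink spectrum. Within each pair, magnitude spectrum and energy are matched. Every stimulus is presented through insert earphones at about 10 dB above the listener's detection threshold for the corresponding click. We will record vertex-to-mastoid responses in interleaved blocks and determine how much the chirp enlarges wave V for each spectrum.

The natural first step is to compare broadband wave-V amplitudes and attribute any gain to better synchrony along the cochlea. We will do exactly that.

That reading becomes incomplete at high levels, around 90 dB peak-equivalent SPL. There, strong low frequencies also excite the cochlear base, and a chirp probably separates this drive in time from the base's own frequencies, shrinking the basal response. A pink spectrum deepens the loss without improving the percentage apical gain, so it gives less chirp benefit than white.

Our stimuli are only about 10 dB above threshold. Their low frequencies are too faint to drive the base appreciably, so we need no masking series to look for that loss, and we will not assume that white wins.

We will measure wave V from peak to following trough, allowing for each stimulus's latency. For each spectrum, we will calculate 100 × (chirp − click)/click from the group mean amplitudes. Resampling listeners, with their four conditions kept together, will give 95% intervals for both gains and their difference.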